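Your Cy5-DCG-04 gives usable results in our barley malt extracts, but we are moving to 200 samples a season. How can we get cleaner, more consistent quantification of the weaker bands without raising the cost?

I would start by removing free probe more thoroughly, testing the probe as its free acid and putting a pooled reference extract on every gel. Weak bands usually suffer most from background and variation between gels, and both are cheap to address.

1. Run the dye front off, fix for 30 minutes in 40% methanol with 10% acetic acid, and rinse in water before scanning. Keep prestained ladder dilute and leave out bromophenol blue, which fluoresces in this channel.
2. Standard Cy5-DCG-04 is an ethyl ester, which can label unrelated proteins in extracts and hide weak bands. To make the acid, mix 1 µl of 1 mM DMSO stock, 8 µl water and 1 µl of 100 mM NaOH, giving 100 µM probe. Leave for one hour at room temperature in the dark and use promptly, since base can damage the epoxide and dye. Malt proteases may differ in which form they prefer, so compare both on one gel, with and without E-64. Switch for the whole season if background falls and the E-64-sensitive bands remain.
3. Titrate the chosen form once from 0.1 to 2 µM, at 30, 60 and 120 minutes. Choose the lowest concentration at which the weak bands plateau with little background. Compare pH 4.5, 5 and 5.5 too, since malt proteases differ in their optima.
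4. Label only what you will load. A 20 µl reaction at 1 µM uses 20 pmol, so 200 samples in duplicate need just 8 nmol before controls. Add probe from a master mix to reduce pipetting error.
5. Standardise grinding, the ratio of flour to buffer and extraction time, and use fresh DTT. If extracts are brown or streaky, add about 2% insoluble PVPP and spin harder.
6. Freeze enough single-use reference aliquots at -80 °C for the season. Label one with each batch, load it twice per gel, and express each band relative to its counterpart. Include a reference pretreated with 20 µM E-64 to confirm specificity.
7. Scan at two fixed settings, one for strong bands and one for weak. Quantify unsaturated raw files with consistent local background subtraction, then check loading with Coomassie.

Before the season, run a twofold dilution series and repeat three extractions on separate days. Aim for a linear response and variation below about 15 to 20%, and report fainter bands as below the quantification limit.

If important bands remain too weak, acetone precipitate after labelling and load two or three times more. This adds labour and recovery error, so reserve it for the samples that need it, and treat their reference identically.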